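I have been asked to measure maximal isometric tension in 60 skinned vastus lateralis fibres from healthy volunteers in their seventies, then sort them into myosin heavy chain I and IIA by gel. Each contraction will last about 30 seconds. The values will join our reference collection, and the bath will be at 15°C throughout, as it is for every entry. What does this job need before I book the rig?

My first thought is whether the IIA fibres will last. They can deteriorate when activated warm, which is why brief isometric work at 37°C calls for glutaraldehyde-fixed ends, a cool first activation and only tiny length changes.

But my bath stays at 15°C, and the collection needs values at that same temperature. No fibre will be warmed, and I am not using cool results to stand in for body temperature. I will book the usual sessions, mount and activate the fibres in our normal way, and report plateau tension by fibre type.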